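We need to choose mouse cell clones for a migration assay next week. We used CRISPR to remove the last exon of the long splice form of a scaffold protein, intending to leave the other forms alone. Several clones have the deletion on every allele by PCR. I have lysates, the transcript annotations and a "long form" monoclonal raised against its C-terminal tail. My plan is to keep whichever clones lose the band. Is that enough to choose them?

First establish what else that antibody could see, or you may discard correctly edited clones. Another splice form may share the start of the long tail and keep producing a band after your deletion.

Get the exact immunogen boundaries from the supplier. Translate every annotated transcript, group those giving identical proteins, and line up each group against the complete immunogen. Add the predicted product of your edited allele. Several names may turn out to describe the long protein itself. Any other product retaining even part of the immunogen is a candidate for residual signal.

Express those candidates and the long form individually with tags, including an empty-vector control. Stain a single blot with your monoclonal and a different species' anti-tag antibody in two colors. A band in both colors is recognized, and one showing only the tag is not.

If only the long protein reacts, band loss is a useful screen. Otherwise, select by sequencing and junction-specific RT-PCR, using the blot only where sizes resolve. Either way, confirm that the other forms remain before measuring migration.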